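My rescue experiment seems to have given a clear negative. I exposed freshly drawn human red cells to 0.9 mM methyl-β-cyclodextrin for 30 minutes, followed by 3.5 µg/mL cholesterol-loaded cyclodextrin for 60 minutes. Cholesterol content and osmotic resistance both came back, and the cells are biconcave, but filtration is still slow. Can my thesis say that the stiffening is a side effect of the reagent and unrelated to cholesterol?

That conclusion does not follow yet. Content, osmotic resistance and shape can all look normal in cells that have not rebuilt the cholesterol-enriched domains around their rim. Your deciding measurement is where the domains are.

1. Prepare untreated, depleted and rescued cells from one fresh draw per donor, as cold storage removes domains.
2. Label them alive with aggregate-free mCherry-D4 cholesterol probe (0.55 µM, with 1 mg/mL albumin) for 25 minutes at 20 °C.
3. Wash, settle on poly-L-lysine for four minutes, renew the medium, and collect confocal images four minutes later.
4. Identify central domains in another attached aliquot with 0.75 µM BODIPY-sphingomyelin for 15 minutes.
5. Compare cholesterol domains per face, and rim domains divided by all domains, against limits preset from untreated replicates.

If only central domains return, write that content recovered but rim organization did not. Slow filtration then neither excludes cholesterol nor proves reagent damage. If everything returns, another explanation becomes likelier. Avoid claiming that rim domains cause deformability, since the evidence is thin and the probe might influence their position.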